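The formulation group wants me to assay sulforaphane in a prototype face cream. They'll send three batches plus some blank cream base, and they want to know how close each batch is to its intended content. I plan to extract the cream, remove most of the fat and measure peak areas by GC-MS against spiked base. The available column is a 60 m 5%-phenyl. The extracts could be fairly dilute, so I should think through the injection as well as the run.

My biggest risk is the oven. With a conventional ramp, sulforaphane turns into 3-butenyl isothiocyanate inside the column, and I get a reduced peak with a broad rise just before it. Cooling the inlet and transfer line doesn't stop that, and even elution at 170 °C shows some breakdown. This is known from standards on one instrument. For dilute cream extracts I should expect it without assuming how large it will be.

First, I'll set the oven to climb from 70 °C at 10 °C/min and remain at 150 °C for 60 minutes. A standard will show whether I need longer. Leftover oils will need a bake-out, but that must wait until sulforaphane has finished eluting.

Second, I'll try a 20:1 split at 225 °C, which should keep inlet breakdown below 1%. Simply closing the split for more signal would destroy around a fifth. If I really need splitless injection, I'll drop the inlet to 150 °C, retain the oven hold and watch for deposits on the column.

Third, the transfer line stays at 270 °C. Anything from 250 to 290 °C is workable, although it isn't proven better than running cooler.

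Fourth, I'll put 2,6-dimethylphenyl isothiocyanate into the batches and the spiked base as internal standard, run them identically and calibrate on area ratios.

Fifth, if the group wants quicker turnaround, I'll test the fast ramp before using it. That means three injections per oven program of sulforaphane plus internal standard, at the concentration of my extracts, with all other settings fixed. I'll follow the breakdown product at m/z 113. A hump that disappears with the hold, or a higher ratio with it, rules out the ramp. If both traces are free of humps and the ratios agree within repeatability, I can switch.

A fresh column might tolerate more heat, but this test can't tell me whether column condition matters, and the hold works regardless. I'll quote them a schedule based on the long run.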